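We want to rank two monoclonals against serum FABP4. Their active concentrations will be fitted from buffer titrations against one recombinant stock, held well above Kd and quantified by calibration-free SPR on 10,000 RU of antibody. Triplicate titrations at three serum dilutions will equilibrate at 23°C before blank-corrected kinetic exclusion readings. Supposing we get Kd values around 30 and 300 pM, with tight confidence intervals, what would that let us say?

Both active antibody concentrations trace back to a single SPR value for the recombinant stock, so any error in that value passes into the serum fits without widening their confidence intervals. What matters is how large it could be, and whether it would treat the two antibodies differently.

The 10,000 RU surface suits the purpose, because calibration-free analysis needs binding to be limited by mass transport. The remaining uncertainty, from the diffusion coefficient and the conversion of response to mass, is typically of the order of tens of percent. Titrating with antigen well above Kd then gives a nearly stoichiometric endpoint, so each antibody's fitted concentration hardly depends on its affinity.

If the stock were overestimated by 30%, both antibody concentrations would be about 30% too high. The Kd values and the fitted serum FABP4 concentration would rise by the same factor, leaving the ratio of affinities unchanged. To erase your difference, the calibration would have to be wrong by tenfold for one antibody relative to the other, which is implausible with a shared stock and the same procedure.

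You can say that the 30 pM antibody binds endogenous FABP4 about ten times more tightly than the 300 pM antibody in serum at 23°C. Report both values with their intervals, state how the stock was calibrated, and rank the 30 pM antibody first.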